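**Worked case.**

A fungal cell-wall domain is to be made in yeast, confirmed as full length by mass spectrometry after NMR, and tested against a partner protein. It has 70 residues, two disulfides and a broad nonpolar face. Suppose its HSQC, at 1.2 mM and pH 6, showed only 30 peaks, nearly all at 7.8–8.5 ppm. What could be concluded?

Proteolysis is the usual worry, but the final mass check covers that. More telling is the heavy loading of a water-shy material, since such substances can gather into forms that contribute little. Overloaded gel films can deliver less drug than lightly loaded ones, probably because it precipitates within them.

Here the unavailable portion would be the folded core, its peaks broadened away by aggregation. Calling the domain disordered could thus condemn a sound preparation.

The spectrum cannot distinguish disorder from an aggregated fold. Before refolding, reacquire for much longer at roughly 20 μM, adding CHAPS in stages to about 10 mM. A hidden fold should yield many dispersed peaks. As CHAPS may weaken binding, also follow the ¹⁵N-labeled partner's intensities and shifts in detergent-free buffer, with unlabeled domain in slight excess.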